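A heartworm motility assay is meant to reveal how much drug paralyses the parasite. My reading says that the answer depends on where the larvae grew. Those from animals can need over a hundred times more than cultured ones, which are probably weakened by abnormal development. The general point I take is that vulnerability measured in artificial conditions may not hold in the real setting.

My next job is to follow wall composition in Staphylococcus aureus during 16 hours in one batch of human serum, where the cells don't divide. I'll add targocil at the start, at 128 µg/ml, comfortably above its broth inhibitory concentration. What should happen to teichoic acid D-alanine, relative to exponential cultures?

My generous margin is only generous by the standards of an artificial medium, and such margins can shrink or vanish elsewhere. Broth-grown bacteria are my cultured larvae, and serum-incubated bacteria are the tougher ones from the host. Predicting a flat line would overestimate inhibition, and I'd mislabel these cells as having baseline walls.

The analogy only raises the doubt. The specific fact is that D-alanylated teichoic acid stays above broth levels with this dose of the export inhibitor. Its cause is unknown, so I shouldn't borrow the explanation about frailty, or assume that more drug would fix it.

What does prevent the rise is inhibiting TarO, the first enzyme. I'll add one culture with tarocin A1 at 64 µg/ml and another with tunicamycin at 128 µg/ml, both treated throughout. Then I'll measure polymer by native gel and D-alanine enzymatically, from equal cell numbers, alongside broth and serum-only controls.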